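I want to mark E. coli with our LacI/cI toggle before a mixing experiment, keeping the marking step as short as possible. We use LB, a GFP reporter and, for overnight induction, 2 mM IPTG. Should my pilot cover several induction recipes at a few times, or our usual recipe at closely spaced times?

Your second option lets a strength chosen for a leisurely job decide whether a hurried one is possible. Below threshold, even a competent system shows nothing. The yeast complex CORVET, for instance, seems unable to link vesicles made for its less demanding relative, yet works with much more signalling lipid in a suitable mixture.

Your overnight dose could similarly be inadequate for quick marking. Fine timing would then give you a precise but needlessly long incubation.

Take the first option, because the shortest pulse a toggle remembers depends on concentration. Five times the IPTG can reduce hours to roughly 30 minutes, though perhaps only a third to a half of cells will switch. Try 2, 5, 10 and 20 mM for 15, 30 and 60 minutes, with an overnight control. Wash twice, grow for several doublings, and choose the quickest combination that marks enough cells without slowing growth.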